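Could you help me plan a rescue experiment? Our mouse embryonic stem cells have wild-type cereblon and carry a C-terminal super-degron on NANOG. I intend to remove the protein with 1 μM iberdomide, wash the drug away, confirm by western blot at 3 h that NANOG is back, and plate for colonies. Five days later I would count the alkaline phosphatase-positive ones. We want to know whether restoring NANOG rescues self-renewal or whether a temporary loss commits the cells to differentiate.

First establish that NANOG stays restored, or a second loss of protein could pass for commitment. In these cells, tagged EGFP climbs 3 h after washout of 0.1 or 1 μM iberdomide and drops again by 6 h. Your blot would miss such a drop. With 10 nM, EGFP disappears nearly as quickly and returns durably to around 70%. Whether NANOG behaves likewise is an open question, so run a pilot.

1. Give vehicle, 10 nM or 1 μM for 6 h, and wash every culture the same way.
2. Blot at 0, 3, 6 and 24 h after washing, quantifying NANOG and a loading control separately.
3. If NANOG falls back after 10 nM, try 1 and 3 nM. If only 1 μM removes enough, repeat the washout with 30 and 100 nM. Neither adjustment is a proven fix.
4. If neither original dose removes NANOG, try humanized I391V cereblon.

Recovery may be partial, so report NANOG levels beside the colony counts. Start the rescue assay only with a dose that depletes adequately and allows recovery through 24 h. If 10 nM alone passes, use it.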